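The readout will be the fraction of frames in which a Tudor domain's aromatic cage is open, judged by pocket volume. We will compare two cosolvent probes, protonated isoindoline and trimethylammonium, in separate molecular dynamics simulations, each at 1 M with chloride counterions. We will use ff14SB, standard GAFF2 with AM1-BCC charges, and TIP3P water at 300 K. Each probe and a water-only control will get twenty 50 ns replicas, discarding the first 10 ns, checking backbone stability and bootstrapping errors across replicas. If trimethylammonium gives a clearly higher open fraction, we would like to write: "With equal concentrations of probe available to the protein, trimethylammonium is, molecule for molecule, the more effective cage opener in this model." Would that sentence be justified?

The sentence makes two claims: that trimethylammonium opens the cage more, and that the protein sees equal concentrations of the two probes.

For the first, I have 800 ns retained per condition, errors across replicas, a water baseline and a check against unfolding. Slow cage motions could leave some dependence on the starting structure, but a clear difference would hold on the timescale sampled. Fixed charges treat cation–π interactions only approximately, which "in this model" covers. Both probes are monocations, so chloride and nominal ionic strength match.

That leaves "available" and "molecule for molecule". Cosolvent simulation was built around small, water-miscible probes that stay dispersed, so the amount added tells me what the protein encounters. I expect that to hold reasonably well for compact trimethylammonium. Protonated isoindoline, however, has a flat aromatic face that can stack. Its charge opposes association, but at 1 M salt the screening length is only about 3 Å, and stacked rings can point their charged ends apart or pair with chloride. Nothing in the stated parameters prevents this.

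How much association would matter? At 1 M, each probe has about 1,660 Å³, putting neighbours roughly 12 Å apart, so encounters are constant. Even an illustrative dimerisation constant of 1 M⁻¹ would leave only half the molecules as monomers, and larger clusters would deplete the finite box further. I don't know that this happens here, but neither backbone checks nor bootstrapping would detect it. Isoindoline could then open the cage less because less of it is free, even if each free molecule were just as effective.

So I would not accept the sentence on open fractions alone. I would first measure cluster sizes and free monomer concentrations away from the protein for both probes, using the same trajectories. If both stay dispersed at comparable free concentrations, the sentence stands. Otherwise, I would report the clustering and write only: "At a nominal concentration of 1 M, trimethylammonium gave a higher open fraction than protonated isoindoline in this model."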